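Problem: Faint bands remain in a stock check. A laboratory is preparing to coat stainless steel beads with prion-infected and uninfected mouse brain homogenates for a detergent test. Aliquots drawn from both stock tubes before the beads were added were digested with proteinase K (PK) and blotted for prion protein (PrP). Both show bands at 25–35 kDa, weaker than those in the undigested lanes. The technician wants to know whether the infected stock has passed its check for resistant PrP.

Passing the stock now would count undigested normal PrP as disease-associated protein.

Weak bands at unchanged positions can indicate resistance when PrP has been dried onto steel and digested there, provided that matched uninfected carriers clear. These aliquots, however, were drawn before any beads were added. They were digested in suspension, so the conventional criterion applies. PK should destroy normal PrP and trim the disease-associated form by about 6–8 kDa. Full-length signal in both stocks points to incomplete digestion.

To correct it, take these steps:

1. Check the enzyme's storage and dilution, the protein concentration and the incubation temperature.
2. Digest new aliquots of both stocks with fresh PK, keeping an undigested portion of each.
3. Blot them together and probe with an antibody against the PrP core.
4. If the uninfected stock still gives signal, titrate PK upward until it clears.

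Pass the infected stock when it shows the shifted core at roughly 19–30 kDa and the digested uninfected lane is empty. If both stocks clear, resistant PrP has not been detected.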